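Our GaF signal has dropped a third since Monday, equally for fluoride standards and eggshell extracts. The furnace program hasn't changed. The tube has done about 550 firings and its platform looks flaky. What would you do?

I'd replace the tube. At 550 firings it has had a fair life, and GaF formation depends on a sound platform surface to retain gallium and fluoride during pyrolysis. Recoating flaking graphite is rarely worth the effort.

1. Clean out the graphite debris, inspect the contacts and wipe the furnace windows if they are dirty.
2. Fit and condition a new tube, then apply your usual permanent coating, typically zirconium. Without it, even a new tube can give a poor signal.
3. Check the capillary alignment and depth, and watch one injection dry without spattering.
4. Fire blanks with gallium and modifiers until they are low and steady, then run a mid-range standard five times. If the signal is within about 10% of last week's with normal precision, recalibrate and carry on.

If the signal stays low, make fresh gallium and modifier solutions, since both affect standards and samples alike. Next, check the autosampler for bubbles or a partial blockage. After that, look at the argon flow and temperature calibration.

Rerun any eggshell extracts measured since Monday that weren't bracketed by passing check standards. It also pays to log one standard's signal against firing count, so you can recoat or change the next tube when it has fallen by 15 to 20%.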